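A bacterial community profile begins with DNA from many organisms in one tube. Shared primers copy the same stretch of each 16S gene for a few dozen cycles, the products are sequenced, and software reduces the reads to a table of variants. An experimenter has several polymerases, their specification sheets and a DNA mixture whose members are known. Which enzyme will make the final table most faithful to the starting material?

Consider two ways a copy can go wrong. The enzyme may insert an incorrect base, which is what fidelity describes. It may also leave a strand unfinished, which later primes on a related template and becomes a chimera. Every base in that chimera can be correctly copied, so fidelity cannot tell us its frequency.

Now follow both through processing. Base errors mostly form rare neighbours of an abundant sequence, and denoising removes about ninety percent. Chimeras consist of genuine sequence, and callers miss many. Enzyme choice should therefore rest heavily on measured chimera formation.

The known mixture makes this measurable. Generate all its two-parent chimeras. For each read, let R be the number of differences from the nearest reference and C the number from the nearest chimera. Requiring a margin guards against chance miscopying, which gives:

Chimera percentage = 100 × (reads with R − C ≥ 3) / total reads.

Compare enzymes on this quantity, alongside yield and denoised errors in the remaining reads. Since each cycle adds opportunities for both faults, use the fewest that give sufficient product.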